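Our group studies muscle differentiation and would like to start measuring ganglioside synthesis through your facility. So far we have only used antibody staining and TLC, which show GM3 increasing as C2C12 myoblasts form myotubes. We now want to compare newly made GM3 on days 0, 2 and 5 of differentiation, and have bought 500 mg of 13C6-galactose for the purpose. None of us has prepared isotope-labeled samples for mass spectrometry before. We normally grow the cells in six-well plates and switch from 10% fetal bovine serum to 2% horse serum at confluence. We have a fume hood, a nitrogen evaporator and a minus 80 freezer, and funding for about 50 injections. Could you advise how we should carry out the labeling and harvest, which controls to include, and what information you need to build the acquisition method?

I'd use identical 24 h pulses ending on days 0, 2 and 5.

1. Add 2 mM 13C6-galactose to each stage's medium, 2 mL per well, keeping glucose constant at your usual level (typically 25 mM). Lowering it can weaken labeling in fibroblasts, probably by slowing synthesis. C2C12 may differ, so pilot any reduction first.
2. Wash with cold PBS, scrape into 200 µL water, homogenize and reserve 20 µL for protein.
3. Add deuterated GM3 and 2 mL of 1:2 chloroform:methanol, avoiding phase separation, which loses GM3. Spin, dry the supernatant under nitrogen and store at minus 80.
4. Run four independent differentiations with duplicate wells (24 injections), unlabeled controls for each day (6), blanks, standards and pooled QCs (10), and an initial pilot (6).

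Please send us your tracer details, media, internal standard and sample list. We'll target M+0, M+6 and M+12 of GM3 and lactosylceramide, which helps reveal changes in precursor labeling. Both hexoses can label, so M+12 may exceed M+6.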